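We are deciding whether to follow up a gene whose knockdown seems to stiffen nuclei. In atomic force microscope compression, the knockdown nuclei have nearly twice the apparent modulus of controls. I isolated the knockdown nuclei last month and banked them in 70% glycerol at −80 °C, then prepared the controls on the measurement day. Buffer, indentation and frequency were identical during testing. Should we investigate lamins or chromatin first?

Hold off on both, since storage alone might explain this difference. Nuclei banked that way can stay about a quarter narrower and a third shorter in restored buffer, and smaller nuclei tend to have higher apparent moduli. A doubling is plausible, although that estimate is an extrapolation.

Isolate both groups together, testing half of each fresh and half after identical storage. Calculate every modulus from that nucleus's own width and height, keep indentation and frequency matched, and plot modulus against size. Pursue the gene if the difference holds between groups sharing a storage history.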